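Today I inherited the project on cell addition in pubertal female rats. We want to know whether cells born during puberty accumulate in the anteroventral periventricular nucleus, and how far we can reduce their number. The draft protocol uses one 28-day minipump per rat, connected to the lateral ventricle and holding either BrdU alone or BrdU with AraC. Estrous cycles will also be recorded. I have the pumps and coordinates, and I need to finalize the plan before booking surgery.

My first question is whether the drugs will get to the dividing cells. A shared ventricular pump causes trouble when the target lies well to the side, as the medial amygdala does, because both compounds seem to be cleared before they travel far. That would call for injected BrdU and a separate test of the inhibitor. Our nucleus borders the third ventricle, where co-infusion works, so I am keeping the draft.

1. I will make up 4.5 µg/µL BrdU in artificial cerebrospinal fluid for controls. The treated group gets the same solution with 33 µg/µL AraC included.

2. I will assign rats to groups at random and infuse at 0.11 µL/h for 28 days. That comes to 2.64 µL a day, carrying about 12 µg of BrdU and, in treated animals, 87 µg of AraC.

3. I will follow body weight and cycles during treatment, then confirm cannula placement when I collect the brains.

4. I will stain matched sections for BrdU and count the nucleus on coded slides, using the same boundaries throughout.

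5. I will report knockdown as 1 − (mean AraC count ÷ mean control count).

I should plan for partial suppression, perhaps about a third at this age, and include enough rats to detect that. Adults may lose more, but an age difference has not been established. Finding plenty of labeled cells in treated animals would therefore not, by itself, mean the pumps had failed.

The cycle records need careful wording. AraC given this way affects several periventricular regions together, so I cannot attribute a change in cycling to our nucleus alone. That does not affect the counting question, which the design answers as written. I will book the surgeries with both drugs in one pump.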